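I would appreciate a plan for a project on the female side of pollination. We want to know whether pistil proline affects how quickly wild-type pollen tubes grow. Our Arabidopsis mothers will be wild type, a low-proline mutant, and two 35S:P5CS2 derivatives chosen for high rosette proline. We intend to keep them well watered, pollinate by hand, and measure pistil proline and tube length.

The priority is making sure your mothers still differ in proline when they flower. A 35S-driven P5CS transgene can fall silent by then despite excellent rosette values. On plain water you could be comparing equally deficient pistils, and rejecting faded lines could cost you both.

1. From the onset of flowering to the final pollination, water half of each genotype twice weekly with 100 mM NaCl (5.84 g per liter). This can restore floral proline. Leave the rest unsalted.
2. Assay at least three inflorescence samples per group, plus dissected pistils. Look for salted transgenics to approach unstressed wild type and clearly surpass salted mutants. Otherwise, unchanged tube growth tells you nothing.
3. Pollinate flowers that developed during treatment, using unsalted donors.
4. Compare tube lengths chiefly between salted transgenics and salted mutants, since salt itself stimulates native proline synthesis.
5. Check promoter distribution with a GUS reporter, and reduce the salt if wild-type flowers or pollen become abnormal.

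The regime rests on one laboratory's work, and its mechanism is unknown. Your pistil assays must establish whether recovery reaches that organ.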